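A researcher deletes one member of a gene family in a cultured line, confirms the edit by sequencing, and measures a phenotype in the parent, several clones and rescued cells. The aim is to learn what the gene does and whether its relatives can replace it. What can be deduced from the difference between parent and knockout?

That difference arises from the target protein removed, the relatives already present, and their response to editing. Sequencing measures none of these. A silent target means nothing was removed, while a silent relative means every clone lacks two members. Wild-type HAP1 can lack FASTKD2, for example, though laboratories disagree, so each stock needs checking. It follows that you should first measure the target and every paralog in your parent by RT-PCR and immunoblot, using an expressing line to exclude assay failure. Then remeasure them in the clones, since relatives can fall or rise and thereby alter the phenotype.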